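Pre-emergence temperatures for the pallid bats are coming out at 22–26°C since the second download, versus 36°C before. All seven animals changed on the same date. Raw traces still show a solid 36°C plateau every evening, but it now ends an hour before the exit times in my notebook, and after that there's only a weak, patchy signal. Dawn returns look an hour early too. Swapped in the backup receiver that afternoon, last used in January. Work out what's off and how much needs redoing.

The backup receiver's clock is almost certainly an hour slow, still on standard time from January while your notebook is on daylight saving time. Your pre-emergence window therefore lands after the bats have left, and the 22–26°C values come from weak signals and tags cooled in flight. The temperatures themselves should be fine, and no fieldwork should need repeating.

1. Compare the receiver's clock with your phone before resetting anything, and photograph them together. Note the exact difference, as it may also have drifted a few minutes since January.
2. If the clock is right, check the time zone in the download software and import script, which could produce the same shift. If it has already been reset, estimate the offset by matching signal drops to your notebook exits over several nights.
3. Keep the raw files untouched, and add the hour, plus any drift, to a copy of every record from the backup. Select by receiver rather than date, since the swap day contains records from both. Look for an apparent overlap of up to an hour at the changeover, and restore anything removed as a duplicate.
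4. Recalculate pre-emergence temperatures since the swap, along with any torpor thresholds, bout durations and totals based on them. Those cutoffs will have been too low, so torpor was undercounted. If you pool each bat's baseline across the season, rescore her whole record.
5. Redo anything else tied to clock time, including timing relative to sunset, daily summaries and matches to weather or roost loggers. Raw data from before the swap, tag calibrations and time away measured entirely on the backup all stand.
6. Check that the plateaus now end at your notebook exits, dawn returns line up, and all seven bats are back near 36°C.

Then set both receivers to one fixed time standard, such as UTC, log when you did it so the correction stops there, and check the clocks at every download.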